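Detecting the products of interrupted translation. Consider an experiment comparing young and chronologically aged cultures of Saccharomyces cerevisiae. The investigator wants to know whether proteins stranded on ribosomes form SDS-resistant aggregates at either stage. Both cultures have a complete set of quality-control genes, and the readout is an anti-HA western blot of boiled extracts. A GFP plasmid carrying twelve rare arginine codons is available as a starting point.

Choose a carrier that remains plentiful without lysines. Their removal favours CAT (alanine-threonine) tailing over degradation, but GFP accumulates poorly after this change, and its arginine-stalled form can leave plain extracts apparently free of aggregates. Instead, express lysine-free HA-tagged Protein A ZZ followed by a hammerhead ribozyme, with no stop codon between them. Verify that normally terminated ZZ is similarly abundant with and without lysines. Then blot lightly cleared extracts, stack included, scoring only the slow smear as aggregate. This combination rests on qualitative evidence, so pilot it in young cultures first.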